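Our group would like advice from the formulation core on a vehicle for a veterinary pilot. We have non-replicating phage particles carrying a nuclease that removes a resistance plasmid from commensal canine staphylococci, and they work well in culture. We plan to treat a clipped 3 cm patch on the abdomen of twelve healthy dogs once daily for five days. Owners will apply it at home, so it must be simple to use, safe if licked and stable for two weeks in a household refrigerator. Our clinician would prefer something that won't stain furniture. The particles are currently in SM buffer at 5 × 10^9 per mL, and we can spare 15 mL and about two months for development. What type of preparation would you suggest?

We would suggest a hydroxyethylcellulose gel, about 1.5 to 2% in SM buffer, supplied in capped single-dose oral syringes. Gel keeps the patch moist, which the bacteria probably need for some hours to express the nuclease. It is colorless, washes out, is safe to lick in small amounts and is generally compatible with phage. Autoclave the base, cool it and gently mix in the particles aseptically. Single doses let you omit preservatives, which can inactivate them.

A 0.25 mL dose will cover the patch, so sixty doses need 15 mL of gel. Diluting 6 mL of stock to 30 mL gives 2.5 × 10^8 particles per dose, with ample overage and 9 mL of stock left for development. Check that the stock is sterile and purified of host toxins.

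Use the first month to measure transducing activity over three weeks of refrigeration, including a day at room temperature, and to confirm that this dose works on excised canine skin. That leaves time to try hypromellose if needed. Plain SM runs off and can dry within minutes. How much drying affects your particles is uncertain, so compare buffer with gel on warm, uncovered skin before considering it as a fallback.

Have owners wear gloves, leave the layer wet and avoid antiseptic wipes or shampoos. Prevent licking with a collar for about as long as plasmid removal takes in culture. If blank gel dries sooner on a dog, use more or add a non-absorbent cover. The syringes should stay away from the back of the refrigerator, where they may freeze.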